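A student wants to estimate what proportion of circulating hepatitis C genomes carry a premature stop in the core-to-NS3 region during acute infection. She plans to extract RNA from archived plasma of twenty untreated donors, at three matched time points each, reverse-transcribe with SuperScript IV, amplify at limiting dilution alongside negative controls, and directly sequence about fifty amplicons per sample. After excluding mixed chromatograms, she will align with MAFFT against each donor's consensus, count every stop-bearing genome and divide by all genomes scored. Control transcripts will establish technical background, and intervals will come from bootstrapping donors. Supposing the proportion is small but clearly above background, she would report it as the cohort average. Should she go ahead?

What does a clean stop in a chromatogram actually represent? At limiting dilution, it usually means that one cDNA molecule carried it. Late PCR errors are too dilute to appear, and early ones generally give mixed peaks, which she excludes. Reverse transcription errors do survive as clean sequence, so we would expect a few stops even if every viral genome were intact. Her control transcripts measure that floor. They also contain errors from their own synthesis, which makes a clear excess over them somewhat conservative.

Could real stops be hidden? A point substitution should barely affect amplification, and wells containing two templates arise regardless of coding capacity, so excluding them should introduce little bias. Degradation in archived plasma should likewise reduce yield without favouring intact reading frames. Genomes missing a primer site will escape detection, so the estimate naturally describes genomes amplifiable across this region. Core to NS3 lies within one continuous reading frame, and each donor's consensus makes premature stops straightforward to identify.

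We might also worry about counting the same stop repeatedly, since acute infection often begins with few founders and defective genomes can be helped by intact ones. That would matter if she were estimating a mutation rate from independent events. She is asking what fraction of circulating genomes carry a stop, so every copy belongs in the numerator, however it arose and whether or not it is infectious.

Fifty sequences say little about a rare event in one sample, but roughly three thousand can support a cohort estimate. Matched time points and similar sampling depth give donors about equal weight, and bootstrapping donors respects the relatedness of their sequences.

I'm fairly confident that the risk of a misleading result is low. She should go ahead as planned, reporting the cohort average with the interval and technical background she is already measuring.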